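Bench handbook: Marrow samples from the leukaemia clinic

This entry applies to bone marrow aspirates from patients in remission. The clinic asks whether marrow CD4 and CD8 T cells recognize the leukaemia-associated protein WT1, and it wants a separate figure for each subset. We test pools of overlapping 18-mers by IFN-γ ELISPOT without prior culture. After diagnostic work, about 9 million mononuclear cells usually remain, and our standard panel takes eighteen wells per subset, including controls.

Each spot forms where a T cell recognizes presented peptide and releases IFN-γ. Spots from the two subsets look alike, so the cells must be separated beforehand. Depleting two half-samples wastes half of each subset. Bead-bound CD8 cells from blood respond about as well as CD4-depleted cells without added presenting cells, so one separation can supply both assays.

1. Validate the procedure on marrow first, because the evidence is limited and comes from blood. In known responders, compare bound CD8 cells with CD4-depleted cells from equal inputs, and titrate both fractions with matched DMSO.
2. Record the starting count, N, which sets the plating volume. Suspend the cells at 6 million/ml in PBS containing 2% serum.
3. Rock them for 20 minutes at 4°C with five to ten washed anti-CD8 Dynabeads per expected CD8 cell. Never capture the CD4 cells instead, as this may forfeit around two thirds of their signal.
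4. Apply the magnet, transfer the free cells, and apply it to them again to remove stray beads. Pellet these for the CD4 assay. Where flow cytometry is available, verify over 95% CD8 removal, since residual CD8 responses would be scored as CD4.
5. Wash the bound fraction twice to remove trapped cells, and keep it with the beads attached. Using this as the CD8 assay is what halves the sample requirement.
6. Take up each fraction in N/(5 million) ml of culture medium and dispense 100 µl per well. Nine million cells thus provide eighteen wells per subset.
7. Dose each peptide at a final 3.3 µg/ml for CD8 wells and 0.33 µg/ml for CD4 wells. CD8 responses to 18-mers need the higher level, which may lower CD4 counts roughly threefold.
8. Include common viral CD8 epitopes to show that the bound cells respond, allowing that some patients will not recognize them.
9. Incubate for 24 hours and report spots per 500,000 starting cells, so both subsets share a denominator. Interpret borderline CD8 results cautiously, because sensitivity there is unconfirmed.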